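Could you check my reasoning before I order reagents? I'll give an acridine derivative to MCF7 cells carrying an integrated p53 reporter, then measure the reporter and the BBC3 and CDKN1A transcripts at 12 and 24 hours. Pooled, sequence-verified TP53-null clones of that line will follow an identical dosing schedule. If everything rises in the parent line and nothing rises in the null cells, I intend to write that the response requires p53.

That wording would be justified. The worry with intercalators is that those which evict histones can drive a p53 reporter, and in CBL0137's case target genes as well, when p53 is absent. Experience with this varies from group to group, so each system needs its own check, and your null clones supply exactly that. Run the experiment as designed, comparing each population with its own vehicle control. If both the reporter and transcript responses vanish in the null cells, write that they require p53.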